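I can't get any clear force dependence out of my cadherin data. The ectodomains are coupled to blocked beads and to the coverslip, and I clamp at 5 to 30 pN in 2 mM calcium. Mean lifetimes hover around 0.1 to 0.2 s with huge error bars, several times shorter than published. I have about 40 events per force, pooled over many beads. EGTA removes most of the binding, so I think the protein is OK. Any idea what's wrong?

My best bet is that brief background events are mixed in with real cadherin bonds, shortening the mean and flattening the force dependence. Forty events from one exponential give a standard error of about 16%, so much larger errors suggest a mixture. Check that you aren't plotting standard deviations, which should roughly equal the mean.

First, plot survival curves on a log axis at each force, alongside your EGTA events. If a fast component matches the control, fit two exponentials by maximum likelihood, allowing for dead time, and follow the slow one. Split by bead too, since a few sticky beads can dominate. If many events come from beads that bind once and never again, load may be pulling off adsorbed cadherin, so set those aside and test beads incubated with cadherin without the coupling reagent. Then dilute the protein until about one contact in ten binds, keep only single-step ruptures, and collect around 200 events at each of three or four forces.

If the short events are calcium dependent, suspect contact time. Classical cadherins take time to form strand-swapped dimers, and immature bonds can be short-lived and nearly force insensitive. Compare 0.3 s and 3 s contacts at one force, and keep the longer contact if lifetimes rise.

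If nothing changes, check the N terminus by mass spectrometry, because extra residues impair strand swapping while sparing calcium-dependent X-dimers, so EGTA sensitivity doesn't clear the protein. If yours behaves like a swap-deficient mutant, remake it with a native terminus.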